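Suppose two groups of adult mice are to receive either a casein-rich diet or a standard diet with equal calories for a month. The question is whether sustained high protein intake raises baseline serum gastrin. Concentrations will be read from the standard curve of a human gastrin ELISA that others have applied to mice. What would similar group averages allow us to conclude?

Start with how a reading arises. Hormone circulates in the mouse, passes through collection and storage, and produces a signal that is converted using the kit's standards. Over a limited range, we can approximate this as:

reading = background + k × true concentration.

Here k describes how the whole procedure responds to the mouse's own gastrin. With equal backgrounds, subtraction gives:

difference in readings = k × true difference.

A result near zero therefore fits either a small true difference or a small k. The second possibility deserves attention because, for one human ELISA previously applied to mice, known high-gastrin animals reportedly read no differently from controls.

The diet groups supply one equation with two unknowns. Earlier use does not supply k, and recovery of added gastrin describes only the added material. We need animals whose true difference is already established, which leads to the procedure.

1. Take about four Kcnq1 knockouts, which lack gastric acid and have raised fasting gastrin, and four age-matched controls.

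2. Treat them exactly like the diet groups, since k includes collection and the known difference refers to fasted animals. One serviceable choice is an overnight fast, blood placed directly on ice, cold separation and immediate freezing at −80 °C. Save extra aliquots.

3. Measure all groups in one assay. Roughly the expected separation between references shows a useful response to native hormone.

4. Include twofold dilutions of one high serum down to normal concentrations. Resolving them shows that the response extends to where a dietary change might lie.

5. If either requirement fails, the diet null is uninformative. Measure the saved aliquots by a mouse-validated method, such as radioimmunoassay where isotopes are available. If that fails too, examine the handling, the fast and the reference mice.

We will thus interpret similar averages on the two diets only from an assay that has met both requirements.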